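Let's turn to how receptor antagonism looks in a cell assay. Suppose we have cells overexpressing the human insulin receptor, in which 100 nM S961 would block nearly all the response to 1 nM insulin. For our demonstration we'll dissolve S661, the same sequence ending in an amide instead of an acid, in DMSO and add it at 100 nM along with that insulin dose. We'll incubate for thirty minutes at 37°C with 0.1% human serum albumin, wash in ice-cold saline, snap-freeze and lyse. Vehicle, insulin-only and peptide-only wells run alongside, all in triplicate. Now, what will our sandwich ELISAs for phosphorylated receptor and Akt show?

If this demonstration misled despite sensible control wells, the unchecked step would be the substitution of S661 for S961. Amidation removes one terminal negative charge but preserves the two receptor-binding segments. With a hundredfold molar excess over insulin and nearly complete blockade as the starting point, potency would probably have to fall by roughly tenfold or more to restore a large response. That is unlikely for so small a change.

The controls also cannot show whether insulin gets a head start when both ligands are added together. However, the much more concentrated peptide should occupy receptors quickly, and phosphatases have thirty minutes to erase any early burst.

Peptides of this family can show partial agonism, particularly at low nanomolar concentrations in receptor-rich cells. At 100 nM, antagonism should dominate, and the peptide-only wells would reveal any residual activation.

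The ELISAs should therefore show low phosphorylation with vehicle and a strong rise in both phosphorylated receptor and phosphorylated Akt with insulin alone. S661 plus insulin should bring both close to baseline, and S661 alone should be at or near baseline. Any small residual signal is likelier in Akt, because the pathway amplifies weak receptor activity.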